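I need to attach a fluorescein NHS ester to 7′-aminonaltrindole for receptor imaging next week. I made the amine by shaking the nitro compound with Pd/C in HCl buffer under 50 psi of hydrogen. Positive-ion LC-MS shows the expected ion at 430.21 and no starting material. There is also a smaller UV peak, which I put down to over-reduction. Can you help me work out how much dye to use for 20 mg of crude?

Identify that smaller peak before calculating dye equivalents. Despite the reducing conditions, hydrogenation in HCl can give a monochlorinated amine, probably substituted on the phenol ring, and it could take up dye too. Over-reduction would give 432.23, whereas chlorination gives 464.17 with a coeluting 466.17 peak about one-third as intense. Evidence for this side reaction is limited, so measure your own level. If the pair appears, remove that component and base the dye charge on purified amine. Next time, hydrogenate the free base with acetic acid replacing HCl.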